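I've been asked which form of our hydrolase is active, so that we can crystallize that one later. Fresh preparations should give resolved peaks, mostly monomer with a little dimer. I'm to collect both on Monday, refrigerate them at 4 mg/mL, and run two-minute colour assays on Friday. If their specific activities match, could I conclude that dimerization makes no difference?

Those samples get four days between sorting and testing, and anything free to rearrange can leave its labelled state meanwhile. Respiratory syncytial virus antigen does this when its F protein refolds in the fridge while remaining detectable.

My tubes could converge on similar mixtures, hiding a real difference. So no, I couldn't conclude that. I'll rerun each pool after one and three days to see.

Waiting could help beforehand, since minor dimer can become dominant within days at 4 °C. I'll age a third of the concentrated stock, monitor it daily, separate at the plateau and assay immediately. Trays will get both pools, unmerged and straight from the column, since only one may crystallize, and only fresh.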